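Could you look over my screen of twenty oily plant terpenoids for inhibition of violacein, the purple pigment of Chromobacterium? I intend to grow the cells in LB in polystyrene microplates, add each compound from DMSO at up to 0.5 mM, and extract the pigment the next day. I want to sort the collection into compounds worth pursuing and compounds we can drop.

Add a flask retest before dropping anything you care about. In a Pseudomonas aeruginosa strain, certain plasticizers look inert in King B microplates, yet at 1 mM they remove roughly a fifth to four-fifths of the pyoverdine in M9 succinate flasks. Whether terpenoids and violacein behave similarly is an open question, which you can settle for your own screen.

Grow priority negatives at 0.5 mM in shaken Erlenmeyers, with 5 mL in each 50 mL flask. M9 succinate is the medium used for pyoverdine, so first see whether your strain grows and makes pigment in it. If it does not, use LB. From the same inoculum and medium, run wells alongside, with everything in triplicate. Include matched DMSO controls, cell-free compound blanks and a known violacein inhibitor if you have one.

Normalize extracted pigment to growth, using viable counts or a wavelength clear of violacein, which absorbs near 580 nm. Then compare treated-to-control ratios between vessels.

Rely on plates in that medium if the flasks reveal reductions and the wells match each in size. Otherwise, send every promising terpenoid through flasks before removing it from your collection.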